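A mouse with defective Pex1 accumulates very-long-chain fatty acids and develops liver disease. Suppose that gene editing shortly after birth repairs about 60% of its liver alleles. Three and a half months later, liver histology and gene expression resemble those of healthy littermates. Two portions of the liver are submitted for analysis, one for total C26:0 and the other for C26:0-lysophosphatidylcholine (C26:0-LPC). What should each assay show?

Predict nearly normal total C26:0 but roughly untreated levels of C26:0-LPC. Expecting both to fall overlooks the different pools being measured. The total sums chains from many lipids and can conceal an unchanged minor species with its own supply and turnover. Forecast each pool separately, then check each against age-matched controls using (untreated − treated) / (untreated − wild type). Expect values near one and zero, respectively. Persistent LPC alone does not show failed liver correction. Its cause is unknown, and the evidence covers only one mouse model through four months.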